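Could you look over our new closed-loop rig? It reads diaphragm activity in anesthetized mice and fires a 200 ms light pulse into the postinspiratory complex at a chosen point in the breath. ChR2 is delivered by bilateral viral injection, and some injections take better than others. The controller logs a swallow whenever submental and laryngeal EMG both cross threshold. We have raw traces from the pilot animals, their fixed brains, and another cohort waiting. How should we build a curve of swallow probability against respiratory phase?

Replace the two-threshold rule with one based on peak order and duration, and add a category for responses that only resemble swallows. You might expect a poor injection to leave the submental channel quiet. However, sparse, lopsided expression can drive both muscle groups, with the larynx peaking first and activity lasting only while the light is on. Your controller would accept those events and push the curve upward.

1. Give each mouse water to establish its normal sequence. If it does not swallow, check whether anesthesia is too deep.
2. Program five pulse lengths from 40 to 200 ms, with 25 trials each, spread across the breath. A single long pulse cannot show whether a response follows the light. Expect swallows mostly in inspiration and early postinspiration, and read little into failures late in expiration.
3. Subtract the submental peak time from the laryngeal peak time. You can already do this on the pilot traces.
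4. Note whether bursts continue after short pulses end. Fit burst length against pulse length separately for each mouse and pattern.
5. Use four labels. Swallows have a positive lag, outlast short pulses, and give a nearly flat fit. Atypical mixed responses have two clear bursts, a negative lag, and a rising fit. Laryngeal activation also follows the pulse but is mainly laryngeal. The last label is no response. Flag borderline trials, since laryngeal activation can include some submental signal.
6. Confirm that the rules accept water swallows. Do not demand equal size, because real light-evoked swallows may be a third shorter with half the submental amplitude.
7. Have someone blind to the recordings count transfected neurons on each side. Compare response type with total and imbalance, and plot atypical mice separately.

The link to expression is provisional, and low count has not been separated from asymmetry. Comparing one-sided with two-sided light in well-transfected mice would help.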